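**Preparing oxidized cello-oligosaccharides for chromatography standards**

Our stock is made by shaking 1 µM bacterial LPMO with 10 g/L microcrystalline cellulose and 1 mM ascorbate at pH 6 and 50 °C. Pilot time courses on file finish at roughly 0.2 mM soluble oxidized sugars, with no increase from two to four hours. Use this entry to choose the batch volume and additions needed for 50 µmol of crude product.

1. Settle the additions before choosing a volume. Refeeding everything can give less product than refeeding enzyme, because the LPMO may die with ascorbate left over. Surplus reductant probably exposes its replacement to damaging peroxide.

2. Split a four-hour pilot into an untreated portion and four receiving LPMO, ascorbate, LPMO with ascorbate, or cellulose with ascorbate. Use the recipe doses and copper-loaded enzyme. This separates the possible shortages.

3. After about 20 hours, filter and digest with endoglucanase. This converts the products into oxidized dimers and trimers that you can quantify chromatographically.

4. Compare dilution-corrected gains over the untreated portion. Adopt LPMO alone if it restores production and the combination does no better. Check each new enzyme, since sensitivity varies and few have been examined.

5. Calculate the volume in liters as 50 divided by the chosen treatment's final product concentration in µM, then allow for handling losses. Using a poorer feed here wastes enzyme and cellulose.

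6. Retest before scheduling further additions, because the original ascorbate cannot last indefinitely.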